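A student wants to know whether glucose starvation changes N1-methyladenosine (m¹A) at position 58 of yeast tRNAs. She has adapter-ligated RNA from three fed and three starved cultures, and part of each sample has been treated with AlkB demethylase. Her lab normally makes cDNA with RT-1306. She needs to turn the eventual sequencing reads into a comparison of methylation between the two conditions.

Mismatch data arise when a reverse transcriptase meets a methyl group that disrupts base pairing. The enzyme may stop, insert the correct nucleotide, or insert a wrong one and continue. The yield of mutated read-through molecules is therefore roughly the modified fraction × the bypass probability × the probability of miscopying during bypass.

Both probabilities belong to a particular pairing of enzyme and modification. Trouble comes when a ranking is carried over to a different base. At N3-methylcytidine, for example, ProtoScript II is the starting choice despite RT-1306's reputation at m¹A.

Here the target is m¹A itself, which RT-1306 was evolved to read. No ranking is being borrowed, so the student should use her usual enzyme and conditions.

At position 58, she should divide non-A calls by coverage for each tRNA in each culture. She can then calculate 1 − (treated rate / untreated rate) to confirm that AlkB removes the signal, and compare untreated rates between fed and starved replicates. Differences indicate relative changes, while absolute methylation levels require calibration.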